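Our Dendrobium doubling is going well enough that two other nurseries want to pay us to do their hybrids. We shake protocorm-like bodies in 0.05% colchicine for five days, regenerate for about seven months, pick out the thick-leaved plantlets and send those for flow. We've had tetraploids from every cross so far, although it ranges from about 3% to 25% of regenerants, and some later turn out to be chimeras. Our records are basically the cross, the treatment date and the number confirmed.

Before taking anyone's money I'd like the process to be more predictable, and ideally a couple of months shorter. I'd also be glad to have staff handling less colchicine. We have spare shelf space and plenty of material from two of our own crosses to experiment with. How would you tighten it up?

I'd move flow testing earlier and trial oryzalin as a replacement for colchicine. On both crosses, compare your current treatment with 15 and 30 µM oryzalin for two and four days, plus an identically shaken solvent control. Use three flasks of about 30 protocorm-like bodies each, and repeat on another date. Standardise on small, growing bodies about two weeks after subculture, since uneven starting material probably explains some of your spread.

Test as soon as plantlets can spare a leaf piece, perhaps at four to five months, which is your likeliest time saving. Sample randomly during the trial, noting leaf thickness, to learn what visual selection misses. Send the controls for flow too, since culture alone can produce some tetraploids and a yield near 3% may owe little to the drug. Retest keepers on a new leaf and a root before delivery. If chimeras remain common, regenerate secondary bodies from slices of treated ones, though that adds time.

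For each flask, record starting number, size, age, survival, regenerants, number tested and ploidy. Choose the treatment giving the most stable tetraploids per hundred bodies treated, provided it clearly beats the control.

Oryzalin still needs careful handling, especially in DMSO. If colchicine wins, try three days and buy it in solution so nobody weighs powder.

Crosses will always differ, so sell a paid pilot first, including a ploidy check on incoming material, and keep an untreated backup. Then quote per confirmed plant, on your current timescale until the shorter one is proven.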